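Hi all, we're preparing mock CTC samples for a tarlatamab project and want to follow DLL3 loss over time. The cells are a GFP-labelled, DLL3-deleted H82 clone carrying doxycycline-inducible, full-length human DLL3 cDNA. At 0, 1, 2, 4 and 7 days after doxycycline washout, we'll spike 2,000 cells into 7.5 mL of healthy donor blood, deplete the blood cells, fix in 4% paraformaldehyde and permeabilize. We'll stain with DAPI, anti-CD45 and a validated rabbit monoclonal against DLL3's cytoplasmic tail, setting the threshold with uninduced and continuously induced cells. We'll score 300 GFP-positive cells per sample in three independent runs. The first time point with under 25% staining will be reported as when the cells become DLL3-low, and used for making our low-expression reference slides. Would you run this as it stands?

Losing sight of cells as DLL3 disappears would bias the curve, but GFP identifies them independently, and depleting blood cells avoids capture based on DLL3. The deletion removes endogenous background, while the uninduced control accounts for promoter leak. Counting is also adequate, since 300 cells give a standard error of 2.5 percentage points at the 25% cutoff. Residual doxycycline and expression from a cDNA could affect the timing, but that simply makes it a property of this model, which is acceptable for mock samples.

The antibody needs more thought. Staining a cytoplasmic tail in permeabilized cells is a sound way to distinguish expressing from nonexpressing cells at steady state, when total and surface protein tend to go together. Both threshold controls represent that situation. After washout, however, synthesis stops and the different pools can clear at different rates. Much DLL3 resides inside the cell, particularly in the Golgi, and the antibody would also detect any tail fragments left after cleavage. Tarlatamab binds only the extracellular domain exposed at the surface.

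What matters for these slides is whether that difference could make cells rich in DLL3 look low. That would require abundant protein lacking the tail epitope. In a patient's tumour, the forms being expressed would be unknown. Here the endogenous gene is deleted and the only source is a defined, full-length cDNA, which encodes the tail and the extracellular domain together and has no native introns to splice differently. Washout reduces production of that whole protein, so fading tail signal can be read as falling expression.

A lingering Golgi pool or tail fragment would work in the other direction, keeping cells positive for longer. It might postpone the chosen day, but the cells harvested then would still be low. The exact timing of surface loss would matter for a claim about when tarlatamab stops killing, and no such claim is planned. The products are an expression time course and fixed reference slides, for which staining fixed cells against induced and uninduced controls is the appropriate measurement.

The series should be run as it stands. The first sampled time point with under 25% staining can be reported as when the cells become DLL3-low and used to make the reference slides.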